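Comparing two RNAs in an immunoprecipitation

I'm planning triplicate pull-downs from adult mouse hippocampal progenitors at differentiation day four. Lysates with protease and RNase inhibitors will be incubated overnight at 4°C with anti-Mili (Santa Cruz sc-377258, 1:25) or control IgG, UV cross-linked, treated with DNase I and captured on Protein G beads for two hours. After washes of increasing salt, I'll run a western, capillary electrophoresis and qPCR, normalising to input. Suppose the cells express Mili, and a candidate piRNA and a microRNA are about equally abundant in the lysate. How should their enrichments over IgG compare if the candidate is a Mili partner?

Let's draw two complexes in the lysate: Mili holding the candidate, and an Argonaute holding the microRNA. The RNAs start at similar abundance, and dividing each by its own input largely cancels differences in qPCR detection. What separates them is whether the antibody brings their protein onto the beads.

Could the antibody be catching something else? To erase the contrast, it would need to recover microRNA-loaded Argonaute about as efficiently as Mili. The proteins are related, but the PIWI and AGO branches have diverged considerably, and we have no particular reason to expect that much cross-reaction. Our western should show a band near 110 kDa in the pull-down and none with IgG, while the microRNA itself reports on Argonaute recovery. A Mili-depleted lysate would strengthen the attribution if we were arguing backwards from an unknown result, but here we are assuming that Mili is present and binds the candidate.

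We should also look at the order of steps, since cross-linking comes after a night in lysate. Could the RNAs swap partners first? For loosely bound RNAs that would matter. Small guide RNAs, however, are anchored at both ends within their proteins and exchange very slowly in the cold. Equalising the two signals would take extensive unloading and reloading, which is unlikely. The same tight grip should carry the candidate through the salt washes even if UV cross-linking is inefficient, and will leave plenty of uncross-linked RNA for qPCR.

So we expect the candidate to be clearly enriched over IgG, with the microRNA near onefold or only slightly above it. The exact difference depends on capture efficiency, bead background and the fraction of candidate bound to Mili. If there is enough RNA to see by capillary electrophoresis, it should centre around 26–28 nucleotides, compared with about 22 for microRNAs.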